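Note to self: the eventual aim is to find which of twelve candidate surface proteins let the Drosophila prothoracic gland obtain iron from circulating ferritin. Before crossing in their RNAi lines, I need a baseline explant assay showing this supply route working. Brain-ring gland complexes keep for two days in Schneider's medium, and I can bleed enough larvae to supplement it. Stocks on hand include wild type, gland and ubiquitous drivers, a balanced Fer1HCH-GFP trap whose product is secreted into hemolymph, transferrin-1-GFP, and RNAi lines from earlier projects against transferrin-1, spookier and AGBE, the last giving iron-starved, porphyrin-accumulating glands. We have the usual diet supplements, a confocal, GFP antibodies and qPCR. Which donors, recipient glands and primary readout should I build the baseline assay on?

The assay has to show that circulating ferritin supplies iron to the gland, and later has to fail when the right surface protein is removed. The stocks suggest bleeding Fer1HCH-GFP larvae, adding their hemolymph to unlabelled explants and imaging GFP uptake.

If that gave clean images and still misled the screen, the likeliest cause would be the ligand. The trap is kept balanced, which suggests that the tagged subunit cannot fully replace the normal one. Heterozygotes should make mixed cages, but secretion does not establish that these carry iron or bind receptors normally. GFP puncta could also reflect fluid uptake without useful iron delivery. That gap is serious enough to favour native ferritin and a functional readout.

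AGBE knockdown glands offer one, since delivered iron should let accumulated porphyrin become heme and reduce red autofluorescence. Their defect lies in iron regulation, so I expect extra supply to help. Spookier knockdown blocks steroid synthesis without providing this iron deficit, and wild-type glands have little porphyrin to lose. Two days should allow a difference to develop if recipients are dissected early.

Hemolymph also carries transferrin-1, which could rescue the glands independently and mask loss of a ferritin receptor. Ubiquitous transferrin-1 knockdown in donors should largely remove that route, while iron feeding should load their ferritin. Loose iron remains a possible carrier, whereas iron already in the medium is shared by all samples.

I will use hemolymph from iron-fed, ubiquitous transferrin-1 RNAi donors with untagged ferritin, applied to gland-specific AGBE RNAi explants. The primary readout will be reduced porphyrin fluorescence at two days relative to medium alone, imaged once at fixed settings. The one specificity check is the same hemolymph passed through a 100 kDa filter, which should lose its rescuing activity along with ferritin. I am fairly confident in this design, though only moderately sure that rescue will be large enough for screening.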